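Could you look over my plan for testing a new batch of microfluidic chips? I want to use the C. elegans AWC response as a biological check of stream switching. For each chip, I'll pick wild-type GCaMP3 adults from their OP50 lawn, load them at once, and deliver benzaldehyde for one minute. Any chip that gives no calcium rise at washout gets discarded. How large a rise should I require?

You could discard perfectly good chips, because feeding can effectively switch this response off. Expect an average near zero from freshly picked adults.

Move them to food-free agar first. On a trusted chip, try 0, 15, 30, 60 and 120 minutes without food, using ten or more separate worms per interval. Labs report mixed results, so this also checks whether your strain needs the wait. Take the shortest interval whose responses reliably exceed buffer-only switches, and set your cutoff there. Use that same interval, including loading time, for every chip.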